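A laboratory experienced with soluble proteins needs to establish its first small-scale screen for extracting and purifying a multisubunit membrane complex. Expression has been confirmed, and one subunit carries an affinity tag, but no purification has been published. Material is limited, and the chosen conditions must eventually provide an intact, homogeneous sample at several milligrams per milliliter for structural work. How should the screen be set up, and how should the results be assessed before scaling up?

Screen about six detergent conditions on one membrane batch, judging them by recovery of intact complex. Try DDM, LMNG, each with CHS, GDN and digitonin.

- Solubilize 100 to 200 µL aliquots at 5 mg/mL total protein in 1% detergent, HEPES pH 7.5, 150 mM NaCl and protease inhibitors for an hour at 4 °C.
- Spin at 100,000 g for 30 minutes and blot total versus supernatant.
- Capture on affinity beads, keeping detergent above its CMC throughout, and check that untagged subunits copurify.
- Assess homogeneity by blue native PAGE or fluorescence-detection SEC, plus activity if measurable.

Vary salt, pH and lipids around the best two. If artificial oligomers persist, an additive such as 200 mM arginine from solubilization through elution may reduce sticking, which you can check by blue native PAGE. Before scaling up, concentrate a pilot to the target and repeat SEC after 48 hours, since dilute samples can hide aggregation. If subunits dissociate in every detergent, try SMA or DIBMA extraction.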